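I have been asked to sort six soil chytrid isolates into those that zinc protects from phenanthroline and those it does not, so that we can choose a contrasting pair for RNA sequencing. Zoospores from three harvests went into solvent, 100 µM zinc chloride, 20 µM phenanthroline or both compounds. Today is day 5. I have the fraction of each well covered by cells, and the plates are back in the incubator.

The natural first move is to rank the isolates by today's gain in area with zinc. But a living, arrested spore covers about as little plastic as a dead one. I could label a protected isolate unprotected and spend the sequencing budget on a false contrast.

I need those plates for four more days. I will give every well 1 mL of medium without chelator or added zinc, treating the chelator-only wells identically. I will check that the spores remain, gently spinning down and returning any loose ones. On day 9 I will repeat the imaging with today's settings and confirm that any new area consists of sporangia.

For each isolate and day, my score will be combined coverage minus chelator-only coverage. A gain today means growth during exposure, while a gain only after the change means zinc preserved the ability to recover. If both groups regrow equally, I will retest with more chelator, and if neither does, with less. Delayed protection may not occur in every species, so I will choose the pair once I have both scores.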